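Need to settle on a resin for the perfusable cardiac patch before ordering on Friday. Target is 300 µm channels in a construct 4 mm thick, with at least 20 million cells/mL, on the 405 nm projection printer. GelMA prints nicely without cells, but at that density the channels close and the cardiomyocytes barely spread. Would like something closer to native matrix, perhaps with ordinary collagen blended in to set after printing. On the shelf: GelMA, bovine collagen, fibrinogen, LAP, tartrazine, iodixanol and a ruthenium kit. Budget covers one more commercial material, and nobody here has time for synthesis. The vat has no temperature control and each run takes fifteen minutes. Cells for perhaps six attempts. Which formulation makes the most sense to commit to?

I'd commit to GelMA with fibrinogen, index-matched with iodixanol, and spend the order on thrombin. Start with 5% GelMA, 5 mg/mL fibrinogen, 0.3 to 0.5% LAP, your working tartrazine concentration and about 22% w/v iodixanol, aiming for an index of 1.37 to 1.375. Your channels probably close because cells scatter light into them, which index matching reduces, while fibrin in a soft GelMA network should improve spreading.

After printing, flush the channels with warm medium, then soak in about 2 U/mL thrombin with calcium for 30 to 60 minutes. Flush first or you will clot them shut. Start perfusion promptly, with aprotinin or tranexamic acid if you can borrow some to preserve the fibrin.

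I wouldn't rely on blended collagen. Iodixanol blocks its fibril assembly at well below index-matching concentrations, so don't expect warming to set it. It can gel again once the iodixanol is removed, but may not assemble well inside crosslinked GelMA. Without iodixanol, it can set early in an uncooled vat. If spreading remains poor, try fibrinogen with your ruthenium kit, which is more native but needs new exposure settings and a persulfate toxicity check.

Before using cardiomyocytes, confirm that the blend stays clear and fluid for twenty minutes at room temperature. If it gels, drop to 4% GelMA. Then test 20 to 35% iodixanol with an expendable cell line at full density, checking that cells don't float during the run. Use your first real attempt for a full-thickness ladder of 300 to 500 µm channels to learn how much to oversize them.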